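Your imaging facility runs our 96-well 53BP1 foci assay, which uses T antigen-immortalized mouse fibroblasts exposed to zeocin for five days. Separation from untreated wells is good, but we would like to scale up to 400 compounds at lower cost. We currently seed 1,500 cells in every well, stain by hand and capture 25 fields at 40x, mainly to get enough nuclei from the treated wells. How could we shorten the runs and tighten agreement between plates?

I'd start by seeding the treated wells more densely and imaging at 20x. Five days of zeocin probably arrests many cells even with T antigen present, since heavy, sustained damage can still activate p53 and other checkpoints. One seeding density therefore leaves those wells sparse while the controls keep growing.

- Try 3,000, 4,500 and 6,000 cells for zeocin wells, keeping untreated wells at 1,500 or fewer. Compounds that restore growth could overcrowd wells, so leave some room.
- A 20x objective with an NA of at least 0.75 covers four times the area. Start with four to six fields, or stop automatically at 300 to 500 nuclei. Subsample your existing images to see how few you need.
- Use a bulk dispenser and plate washer, with gentle aspiration. A directly conjugated 53BP1 antibody saves a step.
- Use one frozen cell bank and single lots of zeocin and antibody. Let plates settle for 30 minutes at room temperature after seeding, and fill the outer wells with PBS.
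- Put six untreated and six zeocin plus vehicle wells on each plate, normalize to them, and fix exposure and analysis settings.

Record nuclear area and cell count too, since enlarged nuclei carry more foci and toxicity can mimic a hit.

Before scaling up, compare both protocols on three separate days, aiming for a Z' around 0.5 or better. If 20x merges foci, keep 40x with fewer fields. Moving to 384 wells is worthwhile once washing is automated.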